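Can a stain change the shape it outlines? In living HeLa cells, SiR-actin can make the membrane bulge into blebs, probably because it grips and stabilises actin filaments. Any label attached to working machinery may alter the work, and a study with no unlabelled cells can miss this.

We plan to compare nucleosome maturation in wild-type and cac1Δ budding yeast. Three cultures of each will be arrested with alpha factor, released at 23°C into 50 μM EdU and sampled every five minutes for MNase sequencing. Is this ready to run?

Here too, every sample carries a label inside the structure under study.

| Role | HeLa | Yeast |
|---|---|---|
| Label | SiR-actin | EdU |
| Target | Actin | Replicating DNA |
| Disturbance | Blebs | Impeded S phase |

Wild type tolerates this dose, but in cac1Δ it can activate the checkpoint and severely hinder replication, which could pass for slow maturation. The evidence is qualitative and the reason unknown.

Replace EdU in both strains before running. Grow them with ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate until their DNA is uniformly heavy, arrest, and release into light medium. After MNase digestion, separate replicated heavy-light DNA from unreplicated heavy-heavy DNA on CsCl gradients, and sequence both.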